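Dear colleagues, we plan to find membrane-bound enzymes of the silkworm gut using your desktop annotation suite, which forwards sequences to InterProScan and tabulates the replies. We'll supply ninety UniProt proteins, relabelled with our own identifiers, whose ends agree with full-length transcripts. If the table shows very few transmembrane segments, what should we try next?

Reply: Missing ends would normally be our first thought, but your transcripts exclude them. We would look instead at the handover of already published sequences to a remote service. It may reply from a cache that omits some analyses, and a program downstream can display "never tested" and "tested negative" as the same empty cell. Your anchored enzymes would then be sorted with the soluble ones.

We haven't established that the suite is affected. However, online InterProScan around 2013 could lose transmembrane predictions for exact UniProt matches, probably because cached matches excluded licensed programs. Changing one residue recovered them, whereas new identifiers make no difference.

Send a known UniProt membrane protein through the suite twice, once intact and once with a conservative substitution clear of the termini, hydrophobic stretches and catalytic motifs. If only the edited copy shows helices, the suite has the problem. In that case, or if neither copy shows them, disregard the empty cells and run TMHMM and SignalP directly on your ninety originals.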